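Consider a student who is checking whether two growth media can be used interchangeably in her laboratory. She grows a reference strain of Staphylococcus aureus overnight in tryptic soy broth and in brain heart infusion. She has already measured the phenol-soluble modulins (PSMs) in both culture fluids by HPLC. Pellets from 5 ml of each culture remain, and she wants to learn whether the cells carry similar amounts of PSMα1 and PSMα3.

The conventional treatment of a staphylococcal pellet is lysostaphin digestion, detergent extraction and clarification, but for PSMs this sacrifices yield. The detergent CHAPS recovers more of these peptides from whole cells than from digested ones. One untested interpretation is that broken cells expose proteins and lipids that capture amphipathic peptides. A clarified lysate therefore cannot stand for the entire cell-associated pool, and a difference between two lysates might reflect unequal losses.

The student should instead strip the peptides from intact bacteria. Each pellet is vortexed for 10 minutes in 300 µl of either 6 M guanidine hydrochloride or 2% CHAPS, using the same reagent throughout. After 5 minutes at about 20,000g, the supernatant is prepared for chromatography. Surface PSM per milliliter equals the calibrated mass divided by the product of culture volume, fraction carried forward and fraction injected. This quantity says nothing about peptide inside the cells.

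The penalty for lysis has been examined only narrowly. To learn its magnitude in her media, she can compare digested and undigested halves of an additional pellet from each.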